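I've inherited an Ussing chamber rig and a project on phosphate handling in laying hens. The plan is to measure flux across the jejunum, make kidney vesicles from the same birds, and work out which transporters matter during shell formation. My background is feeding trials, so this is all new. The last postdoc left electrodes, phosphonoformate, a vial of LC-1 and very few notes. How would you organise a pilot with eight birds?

I'd use two birds to learn the methods, then compare three during shell formation with three outside it. That will establish feasibility and variability, though it won't settle which transporters matter.

1. Log laying times for a week on one diet. Sample about 2 to 4 or 14 to 16 hours after laying, confirming egg position at dissection.
2. Check the electrodes, replace the agar bridges, and zero offset and fluid resistance beforehand.
3. Collect plasma for phosphate and calcium. Snap-freeze kidney and jejunal mucosa, so vesicles and qPCR can wait.
4. Mount fresh jejunum immediately in gassed Ringer at 40°C. Equilibrate for 30 minutes, then measure radiophosphate flux both ways on conductance-matched pieces, with and without sodium. Finish with glucose or forskolin to check viability.
5. Make kidney vesicles by magnesium precipitation. Measure roughly 10 second uptake at 0.1 mM phosphate, with sodium versus choline.
6. Treat the inhibitors as exploratory. Phosphonoformate at around 5 mM won't separate NaPi-II isoforms. Don't expect LC-1 to either, since it blocks all three human isoforms despite its NaPi-IIa label. For a kidney IIa estimate, run the selective BAY-767 alongside it, testing both on expressed chicken transporters before assigning shares. Use qPCR for SLC34A1, SLC34A2, SLC20A1 and SLC20A2 to shortlist candidates.

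Shell formation happens mostly overnight, so shift the lighting a few weeks ahead if you want daytime dissections.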